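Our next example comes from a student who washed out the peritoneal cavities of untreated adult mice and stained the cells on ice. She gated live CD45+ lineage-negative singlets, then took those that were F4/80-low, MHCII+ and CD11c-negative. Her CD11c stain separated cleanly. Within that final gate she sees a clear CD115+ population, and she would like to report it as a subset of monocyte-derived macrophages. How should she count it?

Count those CD115+ cells as macrophages, just as she intended. CD115 misleads in the resting peritoneum when F4/80-low MHCII+ cells also carry CD11c. That double-positive group mixes macrophages with apparent dendritic cells, and it needs intracellular RELMα to divide it. But look at her gate, which admits only CD11c-negative cells. The mixed group never entered her count. CD115+ CD11c− cells depend on CCR2 for replenishment, as monocyte descendants do, and they count as macrophages whatever their RELMα status. She can report the number under that gate's name without further staining.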